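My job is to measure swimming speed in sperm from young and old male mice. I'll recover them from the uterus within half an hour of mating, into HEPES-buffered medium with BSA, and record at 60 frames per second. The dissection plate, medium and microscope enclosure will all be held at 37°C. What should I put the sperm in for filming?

Chilling is the obvious worry, but everything they touch will be warm.

Less obviously, any standard mount I borrow will have been developed for cells collected earlier in their journey. Later exposures can change what cells cling to, and defeat an additive that used to keep them loose. Tracking then mistakes captivity for slowness.

For me that means epididymal methods applied to ejaculated sperm, whose surfaces are probably modified by accessory secretions. Forward speed would be underestimated, and an age difference in adhesion could pass for a decline in swimming.

I can't rely on the BSA, since about three quarters of fresh ejaculated sperm stick head first to glass even in its presence. I'll dip both slide and coverslip in molten 0.5–1% agarose, dry them, build a chamber 100 µm deep and rehydrate it with warm medium. Then I'll compare it with bare glass using two halves of one fresh uterine flush. If the coating works, I should see about 10% attachment or less and undiminished beating. Otherwise I'll look for gaps or try poly-HEMA. Speeds will come from free tracks, with each male's attached fraction reported.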